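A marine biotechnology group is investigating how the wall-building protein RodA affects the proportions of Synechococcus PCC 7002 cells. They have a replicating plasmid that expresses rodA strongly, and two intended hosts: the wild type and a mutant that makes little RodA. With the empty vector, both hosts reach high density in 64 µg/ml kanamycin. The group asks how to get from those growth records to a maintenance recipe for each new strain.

Begin with what produces a growth reading. A culture becomes dense when its cells both resist the drug and tolerate whatever the plasmid makes. The empty vector tests only resistance.

Now add rodA. Every plasmid copy brings more resistance and more RodA. Suppose that selection at dose D favors about kD copies, each contributing an amount q of protein, on top of the host's own amount H. Total protein is then H + qkD. If cells burst above a level T, the highest sustainable dose is

Dmax = (T − H)/(qk).

A strong promoter makes q large and Dmax small. Allow for a ceiling near a tenth of the empty-vector dose, so that even a fivefold cut may lose everything. The constants are unknown, but each step follows from the argument.

1. Because the ceiling may be low, include low-dose selection plates and begin liquid cultures near 64/15, or about 4 µg/ml.
2. To bracket it, test 64, 32, 16, 8, 4 and 2 µg/ml. Do this separately in each host, because a smaller H may raise Dmax.
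3. Because the formula describes a settled population, continue through several subcultures. Early growth can put the ceiling about four times too high. Centrifuge a sample at each transfer, and count blue pigment in the supernatant as lysis.
4. Because weak selection may allow plasmid loss, expose plasmid-free cells to each dose too.
5. Adopt a dose that preserves both the plasmid and lysis-free growth. If it also spares plasmid-free cells, rely on early passages and frequent plasmid checks.
6. Because carrying a gene does not guarantee excess protein, immunoblot for RodA against the empty-vector strain. Use the same low dose for both strains here and when comparing shapes.

The link between dose and copy number is inferred rather than measured, and the rough ratios come from one other species. Only serial culture will establish the limits for these strains.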